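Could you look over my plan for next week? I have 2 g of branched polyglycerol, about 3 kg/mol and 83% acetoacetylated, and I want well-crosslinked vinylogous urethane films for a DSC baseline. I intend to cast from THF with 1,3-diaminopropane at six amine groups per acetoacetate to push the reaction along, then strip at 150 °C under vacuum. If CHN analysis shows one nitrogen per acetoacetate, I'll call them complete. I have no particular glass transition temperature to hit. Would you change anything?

Yes, change the diamine and the feed. With your polymer, diaminopropane at 2.4 or more amine groups per acetoacetate lowers the glass transition temperature (Tg), even after stripping. Nitrogen stays near one per acetoacetate as Tg falls, so CHN cannot show completeness. Diaminopropane held near 1.2 is the choice when a high Tg matters. Since it doesn't here, use 2,2′-(ethylenedioxy)bis(ethylamine), which gives a lower Tg that plateaus with feed. Add 1.2 amine groups, meaning 0.6 molecules, per acetoacetate, strip as planned, and take your baseline from the second DSC heating.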